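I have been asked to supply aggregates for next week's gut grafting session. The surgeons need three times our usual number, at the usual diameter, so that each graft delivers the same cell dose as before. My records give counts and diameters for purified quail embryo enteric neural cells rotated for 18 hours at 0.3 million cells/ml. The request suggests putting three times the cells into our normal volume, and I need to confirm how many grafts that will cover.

That would put me at 0.9 million cells/ml. Although these aggregates limit their own growth, their size only holds steady up to about 0.5 million, and beyond that I expect smaller ones in disproportionately large numbers. Cell dose follows diameter cubed, so a graft that was 20% narrower would deliver only about half the cells. I will therefore set up three times as many vessels at 0.3 million, keeping volume, rotation and timing unchanged. The threshold rests on limited evidence, so I would pilot any denser culture and measure diameters before using it.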